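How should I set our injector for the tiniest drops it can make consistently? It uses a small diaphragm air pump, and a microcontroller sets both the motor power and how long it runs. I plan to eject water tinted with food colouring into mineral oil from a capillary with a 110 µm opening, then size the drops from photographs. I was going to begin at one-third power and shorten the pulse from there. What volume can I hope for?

Your one-third power setting is what matters here. With this kind of pump and tip, reduced pressure needs longer pulses to eject stably, which roughly doubles the minimum volume. Use full power and pulses of 10 ms or less, and expect about 25 nL.

Starting at 10 ms, find the shortest pulse that gives consistent, round drops, sizing them with V = πd³/6. That figure comes from one pump design, so repeat the search at lower power with your own capillary. If full power gives the smaller stable drop, keep it.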